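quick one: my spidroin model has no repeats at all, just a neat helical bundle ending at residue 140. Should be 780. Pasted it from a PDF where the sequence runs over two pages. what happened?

Most likely only the first page of the sequence got submitted. A neat helical bundle of about 140 residues fits the spidroin N-terminal domain, and badly predicted repeats would still appear as loose ribbon.

Check the input length in the job's files. If it's 140, download the FASTA from UniProt or NCBI, or paste both pages into a text editor and strip page numbers, headers and spaces. Confirm 780 residues before rerunning, as repeats are easily dropped or duplicated. If the input was already 780, check whether your viewer is hiding low-confidence residues or you opened a trimmed model.

Expect the restored repeats to look floppy and score poorly, which is common for spidroins. ColabFold's default search can leave repeats almost unaligned, so if their coverage is thin, try a Jackhmmer alignment before calling them disordered.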